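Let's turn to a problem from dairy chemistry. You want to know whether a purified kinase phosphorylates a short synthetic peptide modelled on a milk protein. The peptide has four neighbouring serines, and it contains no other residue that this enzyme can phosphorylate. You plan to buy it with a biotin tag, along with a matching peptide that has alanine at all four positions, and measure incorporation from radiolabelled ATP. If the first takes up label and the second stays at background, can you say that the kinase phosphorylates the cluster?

Some of you will hesitate over changing all four at once, so let's recall when that causes trouble. It does so when you ask what a cluster does for a protein in a cell. Yeast Ltv1 with six serines replaced supports normal growth and leaves its ribosomal particle normally, yet with three replaced it does neither. The extra changes may loosen its grip, or they may let phosphorylation at other sites do the job.

Now look at what is in our tube. We are counting phosphate on a peptide whose only acceptors are those four serines. There is no particle to escape from and no other site to take over. Nothing that the alanines do to the peptide's shape can give the enzyme somewhere to put a phosphate. Your two peptides answer the question.

So here is how you run it. First, set up the peptides at equal concentrations, with the same buffer, magnesium, labelled ATP and amount of kinase. Include your usual blanks, one without peptide and one without enzyme, and prepare everything in triplicate.

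Second, take samples at several early times and stop each reaction with excess EDTA.

Third, capture the peptides on a streptavidin membrane, wash away the free ATP and count what remains.

Fourth, subtract the no-peptide blank. Divide the remaining counts by the specific activity of the ATP, in counts per minute per picomole, and you have picomoles of phosphate transferred. Plot that against time for each peptide.

If the cluster is a substrate, the serine peptide gives you a rising line and the alanine peptide a flat one, and that means just what it appears to mean. Order the two peptides, run the time course, and on that result write that the kinase phosphorylates the serine cluster in vitro.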